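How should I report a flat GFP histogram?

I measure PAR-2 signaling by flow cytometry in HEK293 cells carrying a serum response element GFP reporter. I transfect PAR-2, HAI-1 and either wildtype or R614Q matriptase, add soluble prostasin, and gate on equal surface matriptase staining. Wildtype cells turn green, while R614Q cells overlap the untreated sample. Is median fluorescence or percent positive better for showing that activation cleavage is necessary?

Soluble prostasin can give a false negative with uncleavable matriptase while stimulating wildtype normally, so neither statistic supports that claim. Gating on equal expression cannot correct an unsuitable stimulus.

Leave out the protein and cotransfect active, full-length prostasin with its membrane-anchoring signal, using as much plasmid as you use for matriptase. Hold HAI-1 constant and compare GFP against matching no-matriptase cells. Expect R614Q to approach wildtype, with inactive S238A prostasin near background. Anchorage is the likely explanation, though dose and timing also differ. Run both formats together to check the contrast on your cytometer.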